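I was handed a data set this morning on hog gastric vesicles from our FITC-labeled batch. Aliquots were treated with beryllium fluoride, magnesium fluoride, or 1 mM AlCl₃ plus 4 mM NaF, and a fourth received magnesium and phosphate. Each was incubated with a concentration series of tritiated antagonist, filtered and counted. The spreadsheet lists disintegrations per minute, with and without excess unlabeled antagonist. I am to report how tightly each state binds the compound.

Does the aluminum sample need special treatment? It would if I were interpreting FITC emission, because aluminum fluoride can suppress the dye's fluorescence nonspecifically and imitate a conformational change. But these numbers come from tritium decay. A dimmer fluorescein does not alter the radioactivity on a filter, so all four conditions stay in, and this is a routine binding analysis.

First I'll subtract the counts obtained with excess cold antagonist from the totals at each concentration. Then I'll use the specific activity and protein amount to convert the difference into picomoles per milligram.

For each state I'll fit B = Bmax × L/(Kd + L), where B is specific binding and L is free antagonist. If the vesicles take up an appreciable share of the ligand, I'll calculate L by subtracting bound from added. I'll also inspect the residuals and see whether each curve approaches saturation.

My report will give Kd and Bmax with confidence intervals, using the phosphate sample as the reference. The lowest Kd marks the tightest binding.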